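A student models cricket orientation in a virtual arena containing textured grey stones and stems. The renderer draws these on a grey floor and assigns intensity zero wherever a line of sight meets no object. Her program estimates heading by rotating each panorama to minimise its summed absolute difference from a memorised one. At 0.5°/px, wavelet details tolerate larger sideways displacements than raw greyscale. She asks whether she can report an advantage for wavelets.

She can, for the conditions tested. Such a comparison misleads when a bright sky dominates the pixel differences. Wavelet details remove uniform sky as a side effect, and a fair pixel baseline must then have its sky set to zero too. In this arena, however, the background is already zero. Masking it would return identical images, so raw greyscale is the proper comparator.

The evaluation proceeds in the ordinary way. She counts heading errors greater than 22.5° as failures and states, for each encoding, the displacement at which 10% of locations fail. She confirms that the order survives other error limits, then extends the comparison to 1, 2 and 4°/px. Runs with 5° and 10° of pitch and roll, and with an extra obstacle, show how robust the advantage is.

Her report should name the resolution, since a benefit drawn from fine detail may vanish in coarser images. It should also confine the claim to this arena and to matching against a known view.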